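A hasty reader would take a zinc-finger protein's correct band and glowing tag as proof of a working preparation. Yet such preparations often fail to select any recognizable DNA motif, and nobody knows what they lack.

It is equally easy to count every mosquito with malaria cysts in its gut as a future carrier. In the heat, many of those infections never reach the salivary glands. Both readings confuse being under way with succeeding.

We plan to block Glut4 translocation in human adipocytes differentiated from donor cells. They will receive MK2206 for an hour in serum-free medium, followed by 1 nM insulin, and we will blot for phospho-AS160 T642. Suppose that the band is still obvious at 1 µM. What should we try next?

The disappointment would rest on a midway marker, and those can remain after the end result is lost. Like the tag or the cyst, this band might advertise success in cells that cannot finish, making further drug needless.

In mouse adipocytes, MK2206 can abolish translocation well before T642 phosphorylation disappears. The reason is unknown and labs' findings conflict, so test whether human cells do likewise before escalating.

1. Express HA-Glut4-GFP, and compare vehicle with 0.01 to 10 µM drug, with and without insulin.
2. Stain intact cells for HA, and select the lowest dose giving basal translocation.
3. Require rescue by resistant Akt2-W80A at that dose. Above 1 µM, failure could mean either off-target effects or inhibition of the mutant.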